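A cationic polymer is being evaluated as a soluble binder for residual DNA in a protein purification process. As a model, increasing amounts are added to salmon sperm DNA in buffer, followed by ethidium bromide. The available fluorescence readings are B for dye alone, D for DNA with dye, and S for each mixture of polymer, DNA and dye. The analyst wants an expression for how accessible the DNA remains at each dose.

Begin with the sources of light. Unbound ethidium fluoresces weakly, and intercalation adds a further signal. Call that addition F for fully accessible DNA. Then D = B + F, so F = D − B.

Polymer can change both terms. It reduces the DNA contribution to aF, where a is the relative accessibility, and it may also quench a fraction q of the background. Thus:

S = (1 − q)B + a(D − B)

One reading now depends on two unknowns. The customary expression, (S − B)/(D − B), silently sets q to zero. Substitution shows what it actually returns:

(S − B)/(D − B) = a − qB/(D − B)

The answer is too low by 100 × qB/(D − B) percentage points, however many replicates are averaged. In particular, S = B means only that the light lost by quenching equals the light gained from DNA. If q were 0.25 and D were 3.5 times B, that balance would conceal 10% accessibility. Quenching of about this size can occur with PNIPAm-PEG-polylysine, although the evidence is limited and the value cannot be transferred to another polymer.

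To separate the unknowns, leave out the DNA. For each dose, prepare a blank identical in polymer concentration, dye, buffer, incubation and heat treatment, and read it on the same plate as B, D and S. Its signal is P = (1 − q)B, which gives q = 1 − P/B and therefore:

Accessibility (%) = 100 × (S − P)/(D − B)

When q vanishes within error at all doses, this reduces to the customary expression. Without P, only a provisional range is justified until the measurement is repeated.

The derivation assumes that bound and free polymer quench alike and that intercalated dye is unaffected, so the result is approximate. Verify that it reaches a plateau with dose, and confirm binding by gel retardation. Because a describes access by dye, it does not give the fraction of DNA left uncondensed, and compactness must be examined by light scattering.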